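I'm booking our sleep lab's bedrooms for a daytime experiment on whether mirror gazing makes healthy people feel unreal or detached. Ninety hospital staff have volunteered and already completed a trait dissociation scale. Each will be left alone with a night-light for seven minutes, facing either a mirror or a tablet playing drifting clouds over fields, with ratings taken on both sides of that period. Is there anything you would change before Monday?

Replace the clouds with a factual article, perhaps on Dutch painting, and ask controls to read until stopped. Keep the bedroom, night-light, and seven minutes the same.

Just watching scenery in those conditions can make people with average or high trait dissociation feel unreal, so subtracting their change would remove part of the effect you want.

Reading seems to cause little detachment, although it can deepen absorption. The evidence is slim, so rate those states separately and inspect your readers' change across trait levels before interpreting the group difference.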